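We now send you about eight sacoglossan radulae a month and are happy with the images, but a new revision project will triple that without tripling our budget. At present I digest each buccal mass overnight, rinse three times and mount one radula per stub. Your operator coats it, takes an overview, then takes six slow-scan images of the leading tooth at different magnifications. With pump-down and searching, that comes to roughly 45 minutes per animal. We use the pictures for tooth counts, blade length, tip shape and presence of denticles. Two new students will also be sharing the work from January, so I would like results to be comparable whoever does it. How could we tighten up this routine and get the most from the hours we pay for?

The biggest savings will come from putting several radulae on each stub and taking fewer slow scans. I would aim for 15 to 20 minutes per animal, which puts 24 animals at six to eight hours a month, against your present six. Allow extra for those needing the denticle survey in step 5.

1. Keep your digestion and rinses, since they work, but run them in batches with one labelled tube per animal.
2. Photograph each wet radula under a compound microscope. This catches dirty preparations and often supplies tooth counts and blade lengths without SEM time.
3. Mount four to six radulae per stub, on their sides and facing the same way. Add an orientation notch and send a labelled photograph to cut searching and prevent mix-ups. Keep irreplaceable specimens on their own stubs.
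4. Send one or two batches a month so we can coat and load the stubs together.
5. Request three images: the whole ribbon for counts, a side view of the leading tooth for length and tip shape, and a denticle close-up. That usually suffices for coarse, regular denticles. For smooth or finely denticulate blades, as in Elysia, add quick close-ups of every accessible, fully formed tooth in both limbs, tilting before accepting an edge as smooth. One radula can carry both states, and even unused teeth may not represent the rest. Reserve the slowest scans for doubtful edges and publication figures.
6. Write a one-page illustrated protocol defining measurement landmarks, tooth positions and whether counts include the ascus and developing teeth. Record denticles by tooth position, with a "mixed" category for radulae showing both states, and don't separate species on that variation alone. We should likewise fix coating, voltage, working distance and close-up magnification.
7. Have both students independently measure the same ten radulae, blind to identity. Resolve differences above about 5% in length, or any in scoring, and allow "not assessable" so hidden edges are not recorded as smooth.

Before switching, rescore a few old specimens using only three images each to see whether you lose anything on counts, length or tip shape, then time one trial batch, including the surveys. If costs are still too high, use light microscopy for every animal and SEM for three to five per putative species, plus doubtful cases. Edges that look smooth by light microscopy alone remain unconfirmed. Training one student to operate the SEM may also pay off if the revision runs long enough.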